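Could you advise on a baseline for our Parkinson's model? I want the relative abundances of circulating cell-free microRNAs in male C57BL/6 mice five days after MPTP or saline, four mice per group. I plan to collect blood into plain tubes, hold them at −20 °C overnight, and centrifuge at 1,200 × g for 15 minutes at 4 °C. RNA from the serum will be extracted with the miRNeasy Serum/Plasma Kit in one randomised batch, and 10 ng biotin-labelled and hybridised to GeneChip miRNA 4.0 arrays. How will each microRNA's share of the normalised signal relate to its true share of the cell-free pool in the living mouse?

The step that concerns me is the overnight hold. Whole blood freezes at −20 °C, and without cryoprotectant, freezing and thawing ruptures most red cells, along with platelets and leukocytes. Centrifuging afterwards removes debris but leaves the released microRNA, much of it protected by Argonaute, in the supernatant. Blood cells contain orders of magnitude more microRNA than plasma does, so even 1% lysis would matter, and you would have nearly complete lysis. Randomised extraction and normalisation cannot undo that.

A smaller problem is that labelling and hybridisation efficiencies vary by sequence. These biases largely cancel when comparing one microRNA between groups, but distort shares within a sample. Your 10 ng is also well below the usual array input, so scarce species may disappear into background.

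The signal shares will therefore bear little relation to the living mouse's cell-free pool. You would essentially profile blood lysate, with miR-451a, miR-16 and miR-486 greatly overrepresented and tissue-derived species diluted. Any MPTP difference could reflect blood cell composition. Instead, collect into EDTA, separate plasma promptly, spin again to remove platelets, and only then freeze at −80 °C. Screen for haemolysis by absorbance at 414 nm, and use calibrated RT-qPCR wherever you need true proportions.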